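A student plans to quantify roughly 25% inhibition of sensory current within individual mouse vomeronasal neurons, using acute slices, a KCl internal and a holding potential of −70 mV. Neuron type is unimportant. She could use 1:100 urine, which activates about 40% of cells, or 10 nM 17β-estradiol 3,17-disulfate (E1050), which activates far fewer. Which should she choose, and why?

Model answer: The options are described by how often they work, but a within-cell ratio depends on how strongly they work. Finding more weak responders does not lift any one of them above the instrument's noise.

Urine evokes only 2–4 pA under these conditions. A quarter of that is 1 pA or less, so genuine inhibition could easily be scored as no effect.

She should choose E1050, which evokes around 500 pA in responsive neurons and would give a drop of about 125 pA. This size difference is an observation with no known explanation and limited support, so she should first confirm it in her own animals. She should then screen the apical layer with focal 5 s pulses, calculate block against each responder's own control, and check recovery on washout.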